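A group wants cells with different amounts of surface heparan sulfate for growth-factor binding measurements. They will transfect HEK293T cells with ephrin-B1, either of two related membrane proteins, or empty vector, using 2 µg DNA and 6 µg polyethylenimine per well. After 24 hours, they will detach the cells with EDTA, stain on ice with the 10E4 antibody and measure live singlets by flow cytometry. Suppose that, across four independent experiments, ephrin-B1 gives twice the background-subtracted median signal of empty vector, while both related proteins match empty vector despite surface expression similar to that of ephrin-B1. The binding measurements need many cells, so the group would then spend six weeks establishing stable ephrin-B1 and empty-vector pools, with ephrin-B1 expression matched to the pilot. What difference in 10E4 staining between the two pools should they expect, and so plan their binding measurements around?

A doubling across four independent experiments is unlikely to be chance. EDTA detachment spares the proteoglycans that trypsin would cut, staining on ice limits internalization, and gating on live singlets removes sticky dead cells and clumps. The two related proteins also persuade me that simply loading the membrane with protein is not responsible. I accept that ephrin-B1 did something specific in the pilot.

But what state were those cells in? Polyethylenimine is a polycation that delivers DNA largely by binding heparan sulfate proteoglycans and being taken up with them. For most readouts that hardly matters a day later, but here the reagent binds the very molecule being measured. At three times the mass of DNA, there is also free polymer, which could mask the 10E4 epitope or drive its removal from the surface. All four groups may therefore have been measured while their staining was depressed, and there are no untransfected cells to tell me.

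Equal doses make the comparison fair within the pilot, but they cannot distinguish raising the normal level from limiting a loss. If untouched cells stain at 100, empty-vector cells might fall to 30, while ephrin-B1, by altering uptake or recycling, holds them at 60. That would be reproducible, twofold and specific to ephrin-B1. Six weeks later, with the polymer long gone, both pools would sit at 100, however well expression was matched. The binding measurements would then compare cells with the same amount of heparan sulfate.

Ephrin-B1 could truly increase synthesis or surface retention. For the doubling to carry over, however, it must both be independent of the polymer and persist through weeks of adaptation, and the pilot tests neither.

With moderate confidence, I would expect little or no difference between the stable pools, and would not plan binding measurements around a twofold gap. Before spending the six weeks, I would repeat the comparison by electroporation, with untouched cells alongside, and build the pools only if ephrin-B1 raises staining above both controls.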